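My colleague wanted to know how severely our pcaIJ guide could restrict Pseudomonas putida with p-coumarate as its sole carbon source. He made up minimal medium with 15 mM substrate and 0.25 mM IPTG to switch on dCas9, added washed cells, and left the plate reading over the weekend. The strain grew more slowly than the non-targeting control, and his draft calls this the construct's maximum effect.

Calling this the maximum could understate what the guide can do. Induction at inoculation can leave growth nearly twice as fast as induction in early exponential phase, possibly because poorly repressed cells take over during lag. He should repeat the plate, adding the same dose once ln(OD) starts rising linearly, while more than three doublings remain to dilute existing enzyme. He should then compare minimum sliding-window growth rates before the substrate runs out. The benefit is known for only one guide, so his original schedule belongs on that plate too.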